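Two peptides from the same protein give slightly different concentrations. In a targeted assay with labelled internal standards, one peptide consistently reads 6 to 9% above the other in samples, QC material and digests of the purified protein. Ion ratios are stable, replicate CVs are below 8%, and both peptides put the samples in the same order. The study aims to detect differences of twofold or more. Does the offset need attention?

No, a steady offset of 6 to 9% is good agreement for two peptides, and it won't affect your ability to detect twofold changes. A constant proportional bias cancels when you compare samples, and the stable ion ratios, low CVs and matching sample order all indicate a sound assay.

Because the offset also appears in the purified protein, it is unlikely to come from matrix interference or biology. The likeliest source is a small difference in the assigned concentrations of the two labelled standards, which are often uncertain by 5 to 10%. Slightly different release or stability of the peptides during digestion would look the same. Neither needs tracking down for this study.

Choose a reporting rule now and apply it throughout. I'd use the peptide with the cleaner signal and better precision as the quantifier and keep the other as confirmation. Averaging them is also fine, provided you use both for every sample. There is no need for a correction factor, and one sentence in the methods giving the offset is enough.

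The ratio between the peptides makes a useful running QC. Set limits from your existing data, such as the mean plus or minus three standard deviations, and inspect the integration of any sample outside them. The ratio may shift with a new lot of standards, so aliquot enough of the current one for the whole study and carry on with your samples.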